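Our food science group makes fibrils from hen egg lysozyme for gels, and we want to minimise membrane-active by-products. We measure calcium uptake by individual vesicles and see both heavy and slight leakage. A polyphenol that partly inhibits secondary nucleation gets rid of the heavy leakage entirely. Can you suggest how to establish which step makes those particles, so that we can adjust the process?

That loss exceeds what partial inhibition should deliver, so the polyphenol may be inactivating particles made by primary nucleation. Mix it into already aggregated lysozyme and recount both leakage classes.

Before changing production, compare each class's time course with fibril mass, run a batch with about 2% seeds, and test an unrelated secondary-nucleation inhibitor. Heavy leakage that emerges before fibrils, fades with seeding and persists under the second inhibitor points to primary formation. The opposite pattern supports secondary formation. Require agreement, since this reasoning is borrowed from Aβ42.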